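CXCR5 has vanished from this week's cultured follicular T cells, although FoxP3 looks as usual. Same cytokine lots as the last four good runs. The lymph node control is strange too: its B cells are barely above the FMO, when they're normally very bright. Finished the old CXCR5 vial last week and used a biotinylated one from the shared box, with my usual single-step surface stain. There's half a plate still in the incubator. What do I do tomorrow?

Add a fluorescent streptavidin step. The biotinylated antibody has no fluorophore, so your single-step stain left it invisible, which explains the dim B cells too. Your cultures are probably fine.

Tomorrow, test lymph node cells and one well first. Stain with the biotinylated CXCR5 for 30 minutes, wash twice, then add streptavidin in your old CXCR5 colour, at roughly 1:200 to 1:500, for 20 minutes on ice. Wash again before fixing for FoxP3. Use biotin-free buffer rather than RPMI, and include a streptavidin-only control and a fresh compensation control.

If the B cells are bright again, stain the rest, bearing in mind that intensity may differ from earlier runs. If they stay dim, suspect the shared vial and borrow a directly conjugated antibody. Feed the plate if it is yellowing.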